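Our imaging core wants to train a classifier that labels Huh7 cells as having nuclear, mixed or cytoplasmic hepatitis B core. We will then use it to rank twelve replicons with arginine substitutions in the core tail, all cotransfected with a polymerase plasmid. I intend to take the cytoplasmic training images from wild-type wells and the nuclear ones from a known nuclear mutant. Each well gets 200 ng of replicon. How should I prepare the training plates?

The usual approach is to add enough polymerase for the best replication and label images by construct, but both choices can bias the result. Excess polymerase plasmid reportedly weakens nuclear accumulation of these mutants in Huh7, so your nuclear class could contain many cytoplasmic cells. Wild-type core, meanwhile, can be substantially nuclear, especially early or at low expression, which would contaminate the other class.

1. Choose a starting dose below one-fifth of the replicon mass. For 200 ng, that means under 40 ng, so try 30 ng. One strong nuclear phenotype, at least, remains visible in this range, but nobody has established that subtle ones do.

2. Transfect the known nuclear mutant and wild type in parallel, each with 30 ng of polymerase plasmid and, separately, with 30 ng of empty vector.

3. Fix everything at one time point, stain with one core antibody, and keep the acquisition settings constant.

4. Code the images and have someone score individual cells without knowing the condition. Calculate the nuclear share as cells with mainly nuclear core divided by all core-positive cells. The wild-type value is your baseline.

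5. Compare core levels by Western blot from parallel wells. If they differ, match expression before interpreting a shift. Otherwise the model may also learn brightness in place of location.

6. If the nuclear share holds for both constructs when polymerase is added, keep 30 ng. If it falls for either, lower the dose and repeat. Do not raise it just because DNA synthesis is only partly restored, since the core mutations themselves might be responsible for that.

7. Run all twelve mutants with and without the chosen dose, checking that their expression is comparable with wild type.

Train on the blinded labels for individual cells, and accept a cytoplasmic call for a mutant only when it also gets that call without added polymerase.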